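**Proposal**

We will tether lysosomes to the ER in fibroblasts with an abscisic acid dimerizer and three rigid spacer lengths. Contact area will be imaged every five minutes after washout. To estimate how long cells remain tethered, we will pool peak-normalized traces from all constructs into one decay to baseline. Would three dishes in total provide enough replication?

**Review**

Pooling counts links of different lengths as interchangeable. In an adhesion built from many links, length can alter persistence, probably by changing how many participate. Your three dishes might then represent three different curves, each unreplicated, and their average could declare the longest tether released while it still holds lysosomes.

Between ER and plasma membrane, longer rigid spacers yield contacts that arise sooner, grow larger, decay more slowly and plateau higher, even with a shared dimerizer and peak normalization. Whether lysosomes follow suit is unknown, so check before fixing the sample size.

Pilot each construct in three independent cultures, matching expression and dose. Allow several hours of washout, fit each trace with its own rate and free plateau, and compare half-times and residual fractions. Base replication on that variability, and pool only if both quantities agree closely.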